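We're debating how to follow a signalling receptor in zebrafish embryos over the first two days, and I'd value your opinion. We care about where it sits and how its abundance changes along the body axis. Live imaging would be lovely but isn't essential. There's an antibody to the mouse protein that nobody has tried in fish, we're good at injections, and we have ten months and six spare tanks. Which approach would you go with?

I'd map the transcript by HCR in situ now, while making an endogenous tag knock-in for the protein. Injected mRNA won't report native abundance.

Insert a small tag such as ALFA using Cas9 protein and an oligo donor, avoiding the signal peptide and trafficking motifs. Raise about 60 injected fish, screen for founders at three months, and expect adult F1s by month seven. Check that homozygotes develop normally, then stain and quantify against a membrane marker. Choose mNeonGreen for live imaging only if expression is strong, since endogenous receptors are often dim.

Give the antibody two weeks first if its epitope is well conserved. Try 1:100 and 1:500 on wild types, crispants and overexpressing embryos. If staining disappears in crispants, you can skip the knock-in.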